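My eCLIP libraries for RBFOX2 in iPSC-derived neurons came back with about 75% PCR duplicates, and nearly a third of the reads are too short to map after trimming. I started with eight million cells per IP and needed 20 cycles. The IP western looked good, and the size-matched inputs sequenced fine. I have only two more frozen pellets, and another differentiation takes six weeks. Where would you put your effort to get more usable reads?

I'd put the effort into RNase titration and RNA recovery before thawing either pellet. Short inserts suggest overdigestion, and 20 cycles with 75% duplicates means too few molecules reached PCR. Deeper sequencing will add little.

1. Check that duplicates were called using UMIs and inspect the short reads. Adapter dimers call for better cleanup, while short genuine inserts call for less RNase.
2. Practice on HEK293T cells, matched to your neuronal lysate for RNA content. Try your current RNase I dose and three- and tenfold less, viewing the RNA by end labeling. Aim for a smear extending about 75 kDa above RBFOX2, and cut that whole region.
3. Take the best condition through library preparation with fresh ligase and adapters. Focus on the on-bead ligation, which your inputs bypass. Aim for about 16 cycles or fewer by qPCR.
4. Then process one pellet, keeping the other until you have checked the result.

If practice libraries work but the neurons still fail, suspect low input or weak crosslinking, which an IP western won't reveal. Start another differentiation now as insurance, aiming for 20 million cells per IP and a verified 400 mJ/cm².

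Keep your existing reads, too. If their peaks are enriched for the RBFOX motif, they still identify your strongest sites.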